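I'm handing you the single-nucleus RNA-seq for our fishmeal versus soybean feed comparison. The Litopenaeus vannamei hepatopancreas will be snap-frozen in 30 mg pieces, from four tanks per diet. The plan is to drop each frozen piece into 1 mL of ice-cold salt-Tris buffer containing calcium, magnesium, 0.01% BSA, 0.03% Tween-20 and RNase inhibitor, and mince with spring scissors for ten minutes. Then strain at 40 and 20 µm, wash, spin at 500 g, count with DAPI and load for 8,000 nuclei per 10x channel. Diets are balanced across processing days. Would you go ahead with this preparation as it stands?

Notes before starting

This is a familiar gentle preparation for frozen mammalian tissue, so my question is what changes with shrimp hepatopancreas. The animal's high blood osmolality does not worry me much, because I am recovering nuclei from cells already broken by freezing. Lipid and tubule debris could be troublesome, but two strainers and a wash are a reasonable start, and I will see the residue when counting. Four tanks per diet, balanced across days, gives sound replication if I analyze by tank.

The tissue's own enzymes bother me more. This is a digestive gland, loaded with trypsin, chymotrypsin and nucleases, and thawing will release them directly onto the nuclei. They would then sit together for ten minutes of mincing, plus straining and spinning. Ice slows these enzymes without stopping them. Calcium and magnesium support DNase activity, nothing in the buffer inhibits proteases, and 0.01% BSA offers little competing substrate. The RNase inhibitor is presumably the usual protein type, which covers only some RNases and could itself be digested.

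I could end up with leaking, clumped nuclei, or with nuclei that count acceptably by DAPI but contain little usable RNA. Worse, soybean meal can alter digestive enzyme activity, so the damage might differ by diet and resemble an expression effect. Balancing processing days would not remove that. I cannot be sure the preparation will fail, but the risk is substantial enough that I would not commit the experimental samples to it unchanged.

Before adding anything protective, does this tissue need a lysis step at all? If the cells are already broken by freezing, the Tween has little left to open and full access to the nuclei. A dose that is gentle on mammalian tissue cannot be assumed gentle here.

That is as far as argument takes me, and the rest comes from limited experimental evidence on this organ. Frozen hepatopancreas gives up its nuclei simply on thawing in buffer, and standard Tween treatment risks degrading them beyond use. I would not expect inhibitors to prevent that damage.

So I will leave out the detergent and replace the long mince with one minute of scissors and one minute of pipetting, which also cuts the time spent among digestive enzymes. Both strainers, the wash and the spin stay. A stained pilot from each diet should show smooth, free nuclei before I touch the study samples, and I will increase disruption only if I see nuclei still trapped in tissue.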